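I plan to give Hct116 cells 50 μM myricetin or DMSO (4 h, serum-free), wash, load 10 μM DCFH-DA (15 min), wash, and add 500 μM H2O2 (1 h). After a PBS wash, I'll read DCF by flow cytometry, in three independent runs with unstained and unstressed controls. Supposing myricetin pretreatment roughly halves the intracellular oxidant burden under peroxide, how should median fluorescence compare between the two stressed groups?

Median fluorescence should be clearly lower in the myricetin-pretreated cells, at roughly half the DMSO value after subtracting autofluorescence. If your halving applies only to the peroxide-induced increase, expect the median to sit about midway between the unstressed and stressed DMSO controls.

The probe is deacetylated inside cells and becomes fluorescent when oxidized. With equal loading and excess probe, the signal broadly follows cumulative oxidation over the hour, although the proportionality is only approximate.

Could myricetin simply be quenching the DCF? It would have to absorb at the relevant wavelengths or remain in the cells at a very high concentration. It absorbs mainly near 370 nm, well away from 488 nm excitation and roughly 525 nm emission, and the light path through one cell is tiny. Substantial collisional quenching would take millimolar levels or more, whereas you apply 50 μM and follow it with three washes and over an hour in myricetin-free solution. Quenching is therefore unlikely to contribute appreciably, and the leftward shift should reflect reduced probe oxidation.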